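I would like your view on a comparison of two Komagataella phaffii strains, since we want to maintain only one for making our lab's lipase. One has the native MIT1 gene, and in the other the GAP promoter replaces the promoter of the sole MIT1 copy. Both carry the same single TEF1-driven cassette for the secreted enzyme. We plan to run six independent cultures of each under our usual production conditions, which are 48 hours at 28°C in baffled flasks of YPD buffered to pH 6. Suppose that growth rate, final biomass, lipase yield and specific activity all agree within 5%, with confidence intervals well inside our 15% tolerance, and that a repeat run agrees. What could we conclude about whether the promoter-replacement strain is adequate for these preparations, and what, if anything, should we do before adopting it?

The results you describe would point to an adequate strain, so I am looking for a way the promoter replacement could matter that this comparison would miss.

Mit1 activates methanol-utilization genes, including AOX1, and the GAP promoter makes its expression constitutive. That could matter a good deal for an AOX1-driven cassette or a methanol feed. Your cassette is driven by TEF1, however, and you grow in YPD, so lipase expression does not rely on normal MIT1 regulation.

Could there be an indirect cost? Glucose will probably run out well before 48 hours, and extra Mit1 might then switch on some methanol-utilization genes and divert resources from secretion. But your comparison runs through that phase to the usual harvest, so any cost that mattered would appear in biomass or lipase yield.

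Might equal amounts of enzyme conceal poorer enzyme? Misfolding or proteolysis serious enough to compromise its function should lower specific activity, and that agrees too. Nothing about Mit1's role gives me a particular reason to suspect a subtler change in the product.

I also wonder whether oxygen limitation in flasks could cap both strains and hide a difference in capacity. It might, but these flasks are your production conditions, so a difference that emerged only in a fermenter would not bear on these preparations.

Could the agreement be luck, or merely a failure to detect a difference? Six independent cultures per strain, with intervals well inside a preset 15% tolerance, provide positive evidence of equivalence, and the repeat makes a peculiar run unlikely. As for stability, the replacement is chromosomal, and matching growth suggests little selection against it over cultures of this length.

If the results come out as you suppose, I would conclude with high confidence that the promoter-replacement strain is adequate for making this lipase under your usual conditions, and I would expect routine batches to match those of the native strain within your tolerance. Adopt it without further testing.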